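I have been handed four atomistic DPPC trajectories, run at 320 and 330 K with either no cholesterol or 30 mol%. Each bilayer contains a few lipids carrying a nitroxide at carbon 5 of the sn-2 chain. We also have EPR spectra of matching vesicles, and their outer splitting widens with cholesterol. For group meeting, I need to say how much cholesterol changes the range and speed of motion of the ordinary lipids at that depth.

Range and speed need separate estimates, both taken from the unlabelled lipids. In simulated fluid DPPC, I should expect cholesterol to order the upper chain strongly while leaving its effective correlation time nearly unchanged. The nitroxide can slow about twofold, so borrowing its response would exaggerate the effect.

Could I get the time from the order instead? A wobbling-in-a-cone model with a fixed diffusion coefficient would predict faster relaxation, because a narrower cone takes less time to explore. But slower diffusion can offset that narrowing, so I have to fit the time too.

1. I will build matching unit axes, u. For the probe, I take the normalised cross product of the two N–C bonds. For the host, I take that of the two C–H bonds at sn-2 carbon 5. A single C–H bond tracks different motion and can suggest a speed-up.

2. I will calculate C(t) = ⟨P2(u(0)·u(t))⟩, where P2(x) = (3x² − 1)/2, averaging over molecules and time origins.

3. After checking that each curve reaches its plateau, I will fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². The order parameter is S, and the effective time is wτ1 + (1 − w)τ2.

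4. I will tabulate both for probe and host in all four systems. Their order may be similar, but the probe is likely to be several times slower, with a wider gap in cholesterol. One conversion factor will not do.

5. I will predict spectra from the trajectories, adding probes until the line shape converges, and compare them with ours. That validates only the probe. Host times need separate data, such as NMR relaxation.

My expectation rests on narrow simulation evidence, and results from other labs are mixed. It does not cover the gel phase or every label. I will check our own time ratios, with cholesterol to without, before presenting it.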